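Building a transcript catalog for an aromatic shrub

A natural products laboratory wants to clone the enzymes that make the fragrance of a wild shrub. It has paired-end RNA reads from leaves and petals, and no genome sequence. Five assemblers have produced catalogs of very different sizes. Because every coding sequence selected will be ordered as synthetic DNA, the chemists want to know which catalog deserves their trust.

A single read-based score cannot settle this question, because selecting the score goes a long way toward selecting the assembler. RSEM-EVAL chiefly reflects completeness. Although it penalizes size, it can rate highly a catalog full of duplicates and false joins. TransRate chiefly reflects correctness and low duplication, and can prefer a catalog with only about half as many full-length genes. On default settings, the former tends to favor Trinity, Trans-ABySS and RNA-Bloom, and the latter SPAdes. Their rankings can be almost opposite.

These tendencies come mostly from model organisms, and laboratories do not all find them. The first step therefore tests them on the material at hand.

1. Impose one minimum contig length, such as 200 bases. Compute both scores from the same reads and compare the rankings.
2. Record BUSCO's single-copy, duplicated, fragmented and missing fractions separately. A threshold on total completeness is no safeguard against bloat, because duplicated genes count as complete.
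3. Compare redundancy using duplicated BUSCOs and the uncovered-base fraction from TransRate. Lean catalogs may have a few percent duplicated BUSCOs and bloated ones around a third, but real isoforms and paralogs shift the baseline.
4. Compare contiguity using complete BUSCOs and known proteins covered nearly end to end by one contig.
5. Resolve disagreement by purpose. False transcripts waste synthesis money, so give TransRate extra weight here, while requiring good full-length recovery. Isoform discovery would justify more redundancy. Annotation with expression analysis would call for the least redundant of the most complete candidates.
6. If adequate completeness comes only with heavy duplication, cluster or filter and evaluate again. Accept the cleanup if duplication drops and complete genes persist, even when RSEM-EVAL declines.
7. Before ordering DNA, inspect contigs whose parts match unrelated proteins. Even TransRate's favorite can contain many chimeras.

The final report should state both scores and the compromise adopted.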